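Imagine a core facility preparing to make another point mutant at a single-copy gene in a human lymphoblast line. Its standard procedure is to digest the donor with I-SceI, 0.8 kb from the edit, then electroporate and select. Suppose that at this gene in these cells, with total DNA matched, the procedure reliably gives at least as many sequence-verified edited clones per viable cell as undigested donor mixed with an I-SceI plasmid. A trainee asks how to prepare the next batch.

**Question 1. Under what conditions is digesting a donor in advance known to be the poorer choice?**

It is poorer when targeting HPRT in electroporated HT1080 cells. Resistant colonies fall to about a third of the yield from circular donor cut inside the cell, and targeted clones are rare or missing. For that system, the remedy is 10 micrograms of circular donor with 12.6 to 13.3 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL. The reason for the difference is unproven, and the advantage cannot be assumed for other genes or cell types.

**Question 2. Which fact decides the facility's case?**

Digested donor does at least as well at the facility's own gene, in its own cells. The measure is also the right one. Resistant colonies alone would include random integrants, and junction-positive clones alone would include those that had lost the edit. Verified edited clones per viable cell count the product that is actually wanted. Circular donor would be a reasonable starting point in a similar system with no such information, but here the local yield answers the question, whatever causes the HT1080 effect. Switching would add a reagent with no expected gain.

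**Question 3. What should the trainee do, from DNA to finished clone?**

The trainee should follow the standard procedure. First, build the donor with the usual 0.8 kb between the site and the edit. Digest it with I-SceI, confirm complete cutting on a gel and purify the DNA. Next, electroporate with the facility's normal amounts and settings, let the cells recover and select clones, sizing the screen from the usual yield. Test candidates by PCR across each junction and confirm that the unmodified gene is absent. Finally, sequence the intended change and freeze the clones that carry it.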